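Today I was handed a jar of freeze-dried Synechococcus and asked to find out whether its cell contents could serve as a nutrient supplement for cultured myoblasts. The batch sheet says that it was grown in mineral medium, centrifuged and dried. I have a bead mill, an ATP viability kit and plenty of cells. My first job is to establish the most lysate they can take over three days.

I could mill it in medium and dilute until the myoblasts survive, but the liquid left in that harvest pellet is now dried onto the cells. I might end up measuring tolerance of the residue and rejecting useful doses, perhaps by orders of magnitude. My chance to spin it away ends when I break the cells.

So I will wash first, twice, at 10% w/v in isotonic culture medium, with gentle mixing and the slowest spin that gives a pellet. Then I will make up the original volume, mill at 4°C, check breakage and remove coarse debris lightly.

I am borrowing from limited evidence on microalgal powders, with salts only a suspect, so I need my own comparison. Washed lysate, unwashed lysate and both washes will go on cells for three days, at powder equivalents from 1% to 0.0001%. A harmful second wash means another round.

Could I be pouring away the nutrients? Drying can make cells leak, so I will track protein and pigment across the fractions. If the lysate keeps them, I will start supplementation at half its tolerated limit and recheck viability.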